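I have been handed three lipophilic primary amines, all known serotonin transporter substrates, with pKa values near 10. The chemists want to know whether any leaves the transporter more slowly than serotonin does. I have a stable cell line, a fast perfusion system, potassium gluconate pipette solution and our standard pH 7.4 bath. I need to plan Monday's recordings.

These bases could load the cell, seep out during washing and rebind, imitating slow release. I will therefore start at external pH 5.5, serotonin included. Acid alone may leave false tails, so I will jump from five to ten times Km directly into 100 µM cocaine at pH 5.5, within 100 ms, and compare single-exponential rates.

Blocking rebinding could erase every difference from serotonin. Only what remains suggests slow release or a slow conformational step. Findings elsewhere are mixed, so I will check whether tenfold more substrate slows decay, which would suggest continuing permeation.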